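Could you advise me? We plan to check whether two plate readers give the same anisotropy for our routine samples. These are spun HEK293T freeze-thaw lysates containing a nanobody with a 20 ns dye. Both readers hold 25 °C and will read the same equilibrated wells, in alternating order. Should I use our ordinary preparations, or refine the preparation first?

Temperature would be the usual worry, but you have matched it. Your reading does have contributors besides binding, and such extras distort a comparison when one side has more of them. In pipette-based height microscopy, for instance, surface charge falsifies a step between differently charged surfaces but cancels between identical ones.

DNA and RNA survive spinning of freeze-thaw lysate and can raise anisotropy, probably through viscosity. If you were measuring target or setting a detection limit, you would digest them first.

They may well be slowing your probe too. However, both instruments see the same wells, so whatever the probe's true anisotropy is, both should report it. Use your ordinary preparations. Cover your usual range of samples, apply each reader's own G-factor correction, and plot the paired differences against their means to see whether agreement is close enough.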